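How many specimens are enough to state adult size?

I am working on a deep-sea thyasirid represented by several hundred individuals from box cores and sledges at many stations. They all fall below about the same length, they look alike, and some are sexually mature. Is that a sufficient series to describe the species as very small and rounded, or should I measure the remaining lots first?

The customary approach is to measure a long series, confirm maturity and quote the maximum, but that assumes the gear catches every size. Sledges take the surface layer, and box cores take small patches, often sieved only to 20 cm. Bigger individuals could be absent from all your lots, and maturity need not end growth or fix shape.

Your time is better spent on trawl collections from the same area that contained plenty of sediment. Check for larger shells, possibly under another name because they are more angular or furrowed. Compare their prodissoconchs or DNA with yours, and see whether proportions keep shifting with length.

Also list sizes, penetration, sieved depth and area for each sampler. Dividing 3 by total cored area gives the approximate 95% upper density of large animals you missed, provided they are randomly spread within the sieved layer.

Support for this concern is limited, so let those trawls test it. A matching size limit strengthens "very small". Lacking them, give observed maximum and ripe size separately, and say that fully grown size and form are unconfirmed.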